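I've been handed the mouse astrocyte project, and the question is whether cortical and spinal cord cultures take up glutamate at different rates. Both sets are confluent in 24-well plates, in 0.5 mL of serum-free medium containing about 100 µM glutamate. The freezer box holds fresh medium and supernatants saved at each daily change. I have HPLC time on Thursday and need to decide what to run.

Ordinarily I would compare fresh medium with the day-old supernatants, but that only gives a rate if glutamate lasted all day. Astrocytes carry high-affinity glutamate transporters and glutamine synthetase. Glioblastoma monolayers with similar machinery can drain this much in about 3 hours, leaving some 21 hours near zero. If mine do likewise, both regions will look identical because I fed them identically.

I can't simply borrow that timing. These are different cells, and even the glioblastoma evidence is inconsistent across labs. I'll check by refeeding and sampling parallel wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, with medium-only wells to correct for drift.

I'll fit just the opening linear stretch. Its fall in µM per hour, times 0.5 mL, over mg of protein, gives me nmol per hour per mg. I need several points clearly above the detection limit and a slope that survives dropping the last one. Failing that, I'll sample sooner or increase the volume.

Thursday's run goes to the time course. Any freezer sample at the assay's floor gives me only a lower bound.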